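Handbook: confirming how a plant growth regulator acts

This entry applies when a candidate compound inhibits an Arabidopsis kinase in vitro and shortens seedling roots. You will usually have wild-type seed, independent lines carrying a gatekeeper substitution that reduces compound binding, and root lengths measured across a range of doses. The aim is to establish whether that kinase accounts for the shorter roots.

1. Measure drug-free phosphorylation of a separate substrate per unit enzyme, and choose the resistant variant nearest wild type. Normal roots, autophosphorylation and ATP consumption can all conceal a weakened kinase.

2. Test the compound against paralogs and coexpressed pathway kinases, especially those with small gatekeepers. Weakened plants may depend on one, and inhibiting it can erase or reverse resistance.

3. Pour dose series of the candidate, a selective backup inhibitor, and a backup-sparing target inhibitor that the variant resists. These separate sensitization from resistance. Add an unrelated inhibitor to detect general frailty.

4. Calculate R = EC50(mutant)/EC50(wild type), with intervals from independent log ratios. Shifts may be small, so resolve 1.5-fold.

5. Compare compounds, because one ratio can mislead. Target-specific resistance supports the mechanism. Hypersensitivity to only the candidate and backup inhibitor suggests compensation, without proving on-target action. With a weak allele, no shift is inconclusive.

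6. Check unclear cases by measuring substrate phosphorylation in treated roots and restoring full kinase activity, because compensation has only been inferred, from one kinase outside plants.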